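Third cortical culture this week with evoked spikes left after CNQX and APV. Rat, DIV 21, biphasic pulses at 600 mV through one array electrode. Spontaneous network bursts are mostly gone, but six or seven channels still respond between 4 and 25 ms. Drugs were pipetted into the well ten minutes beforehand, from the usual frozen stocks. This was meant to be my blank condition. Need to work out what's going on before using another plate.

These are most likely directly evoked spikes, including antidromic ones, which survive CNQX and APV and can arrive as late as 25 ms. For a true blank I need TTX. I can check on this plate, in this order.

- I'll give 50 pulses at 10 to 20 Hz. Reliable spikes with jitter of a few tenths of a millisecond suggest direct activation.
- If responses scatter or bursts persist, I'll suspect incomplete block and mix in fresh drugs to 20 µM CNQX and 50 µM D-APV, then retest after 15 minutes.
- I'll finish with 1 µM TTX. Anything left is artifact or filter ringing, which I'll subtract or blank before filtering.

If the spikes are direct, all three cultures remain useful as controls for nonsynaptic responses.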